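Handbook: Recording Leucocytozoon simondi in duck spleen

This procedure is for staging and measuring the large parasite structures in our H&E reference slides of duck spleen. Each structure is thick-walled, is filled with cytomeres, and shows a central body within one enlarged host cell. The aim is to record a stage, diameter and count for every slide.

These profiles arise when a parasite grows inside one host cell, enlarging both the cell and its nucleus, which becomes the central body.

1. Note the central body, because it settles the stage. Only when it is missing do you need actin staining and further levels to check for a vessel enclosing apparent meronts, a mimic known from very few tawny owls. Every structure here has one.
2. Measure diameters with a calibrated scale, so that slides are comparable.
3. Count each structure once to avoid duplicates, and record them all as megalomeronts without extra staining.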